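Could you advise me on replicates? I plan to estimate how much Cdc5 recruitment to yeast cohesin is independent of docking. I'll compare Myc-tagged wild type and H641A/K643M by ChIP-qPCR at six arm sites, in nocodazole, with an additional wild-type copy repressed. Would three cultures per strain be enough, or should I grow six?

Your estimate assumes that a small change shuts docking down entirely. When a block leaks, the leftover activity looks like a separate route. Retinal physiologists meet this when light responses survive their standard blockers, probably through incompletely inhibited receptors, and seem to come from another photopigment.

Your blocker is the phosphate-pincer mutation, which leaves around 50–70% of cohesin-site signal even though nearly all recruitment needs docking. Six cultures would just give you a more precise overestimate.

Spend the extra cultures on W517F/V518A/L530A, which disrupts the peptide-binding cleft and almost abolishes recruitment. Keep your repressible copy, since this allele can't support growth, and check protein levels. Start with three cultures per strain, including an untagged control, and let the scatter in the cleft mutant's retained fraction decide whether you need more.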